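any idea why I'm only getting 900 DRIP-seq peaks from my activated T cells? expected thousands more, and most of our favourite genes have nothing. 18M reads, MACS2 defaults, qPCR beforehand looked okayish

My first bet is the peak calling, possibly on top of modest enrichment. MACS2 defaults look for sharp peaks, whereas DRIP signal often spans kilobases and can be absorbed into the local background estimate.

Before repeating anything, view normalised IP, input and any RNase H tracks in IGV at RPL13A, CALM3 and your favourite genes. Then work through these:

1. If you see broad enrichment without calls, change the settings. Try --broad --broad-cutoff 0.1 with matched input, using -f BAMPE for paired reads, or --nomodel and --extsize set to your fragment length for single reads. For restriction-digested DNA, counting reads per restriction fragment is another good option.
2. If coverage is sparse or stacked, check usable depth. Eighteen million raw reads can shrink considerably after mapping and removal of duplicates and mitochondrial reads. Top up a complex library to around 40 million usable reads. A heavily duplicated one needs remaking from pooled IPs with fewer PCR cycles.
3. If even the positive loci barely exceed input, the IP was weak, which would fit the okayish qPCR. More sequencing won't rescue that. Repeat with gently extracted DNA, no RNase A, a verified digest, and roughly 8 µg of DNA with 10 to 20 µg of S9.6. Before making libraries, look for a few percent of input at positive loci, at least tenfold enrichment over a negative such as SNRPN, and loss of most signal with RNase H.
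4. If the controls look strong but your genes are flat, check their expression at your harvest time. Many activation genes are transient, and not every expressed gene forms R-loops. A short DRIP-qPCR time course could identify a better harvest point. If genes induced within minutes stay flat, their hybrids may be too unstable to survive extraction. That's uncertain in T cells, but you can check by crosslinking and immunoprecipitating tagged RNase H1 (R-ChIP), with activated empty-vector cells as the control.

Those control loci are human, so substitute validated ones if these are mouse cells. I'd rerun the calling today and qPCR the leftover library at positive and negative loci, which cheaply shows whether the enrichment survived library preparation.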